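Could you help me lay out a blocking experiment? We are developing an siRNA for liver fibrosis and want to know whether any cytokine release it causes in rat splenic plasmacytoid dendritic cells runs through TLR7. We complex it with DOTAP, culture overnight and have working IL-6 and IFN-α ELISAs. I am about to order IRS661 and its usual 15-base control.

The usual approach treats that 15-mer as a neutral reference, but it can trigger both cytokines in mouse cells. It can also inflate agonist-driven IL-6 while sparing agonist-driven IFN-α, so you could overestimate TLR7's contribution without noticing. The evidence is thin and may not extend to rats, so build in a check.

Order two IRS661 scrambles instead. Each should be a fully phosphorothioated 20-mer of identical composition, without the 5′ inhibitory motif, CpGs or guanine runs. Use every blocking or control oligo at 1 µM, retesting if you go higher.

Give vehicle, each scramble and IRS661 to cells in medium, DOTAP alone and siRNA complexes. Run both ELISAs on everything.

Keep a scramble only if it is silent without siRNA and matches vehicle with siRNA across independent preparations, with uncertainty far below your target effect. Discard one that stimulates, and reduce the dose of one that suppresses.

Subtract unstimulated vehicle values, then compare 1 − (IRS661 / vehicle) with 1 − (IRS661 / scramble). They should agree before you attribute anything to TLR7.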